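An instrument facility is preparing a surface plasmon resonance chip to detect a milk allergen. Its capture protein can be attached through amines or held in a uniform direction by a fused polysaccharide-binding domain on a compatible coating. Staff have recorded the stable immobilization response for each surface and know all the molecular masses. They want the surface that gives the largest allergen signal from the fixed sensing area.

The instrument's response is approximately proportional to protein mass per area. Dividing the immobilization response by ligand mass therefore gives a number proportional to molecular density. Use the whole fusion's mass, because its anchor produces signal without capturing allergen.

If each ligand binds n targets at saturation, multiplying by n counts the captured molecules. Multiplying by target mass converts that count back into signal:

Maximum response = (immobilization response ÷ ligand mass) × n × target mass.

Here n is usable sites multiplied by the fraction that work. Choosing by orientation alone considers only n. Yet an anchored layer may fill up with relatively few molecules, and the sensing area cannot grow to compensate. A surface with a third as many ligands needs three times the binding per ligand just to draw level. If half the amine-coupled sites already work, even perfect orientation can only double it.

Rank the surfaces by the full expression. Efficiencies from resin beads may not transfer to chips, so inject increasing allergen concentrations until the reference-subtracted response plateaus, and use that plateau to check the choice.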